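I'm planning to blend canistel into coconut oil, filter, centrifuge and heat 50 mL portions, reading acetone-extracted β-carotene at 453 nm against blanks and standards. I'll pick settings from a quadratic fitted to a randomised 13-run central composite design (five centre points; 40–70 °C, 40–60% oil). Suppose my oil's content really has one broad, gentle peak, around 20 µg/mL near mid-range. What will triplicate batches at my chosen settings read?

My first question is whether thirteen runs can describe this surface. A two-factor quadratic has six coefficients, and the design supplies nine distinct settings, with centre replicates to estimate noise. It would struggle with a narrow spike or a cliff, but a broad, gentle peak near the centre is just what a quadratic approximates well. Misplacing the optimum also costs little. As a rough illustration, if content fell 20% between the peak and the edge of the range, missing by a quarter of that distance would lose only about 1%.

I also wonder what else absorbs at 453 nm. Coconut oil contributes little, and the blanks cover it. Canistel's other carotenoids do contribute, so I take your 20 µg/mL as β-carotene equivalents, and measuring β-carotene alone would need chromatography. Because the design runs and confirmation batches share the same assay, this won't make them disagree.

I expect your triplicates to average about 20 µg/mL, agreeing with the fitted prediction within ordinary batch and assay scatter. They may fall marginally below it, since choosing a fitted maximum slightly favours upward noise, but your settings should be close to the true optimum.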